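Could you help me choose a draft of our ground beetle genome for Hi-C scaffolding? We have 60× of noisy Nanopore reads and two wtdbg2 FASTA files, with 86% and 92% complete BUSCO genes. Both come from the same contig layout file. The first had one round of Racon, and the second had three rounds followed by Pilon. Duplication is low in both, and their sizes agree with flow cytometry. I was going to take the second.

Take the second. A lower-scoring draft can be worth merging when it comes from a separate run with different seeds, because ordinary and homopolymer-compressed k-mers can lead to different genes being assembled and different breaks. Your files share one layout, so they rest on the same overlaps and contain the same joins. The score gap reflects polishing, which removes consensus errors that hide genes from BUSCO. Check the coverage histogram of the better-polished draft, purge any haplotigs, and go on to scaffolding, using the Hi-C map to correct misjoins.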